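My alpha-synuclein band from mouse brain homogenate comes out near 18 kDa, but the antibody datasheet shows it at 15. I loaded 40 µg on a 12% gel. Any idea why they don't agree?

This is most likely normal migration. Alpha-synuclein is about 14.5 kDa, but its acidic C-terminus binds SDS poorly, and it commonly appears anywhere from 14 to 19 kDa depending on the gel and buffer. Prestained ladders also differ by a couple of kDa in this range, so the supplier's system could easily put the same protein at 15.

Your gel may contribute too. On 12% Tris-glycine, proteins this small run near the dye front, where sizing is poor. Next time use 15% Tris-glycine or Bis-Tris with MES buffer, and check the ladder's apparent sizes for that system. Loading 10 to 20 µg should be plenty for brain and may sharpen the band.

If it is a single clean band, I would carry on and report it as approximately 18 kDa. For a quick check, run 10 to 20 ng of untagged recombinant mouse alpha-synuclein alongside, both alone and mixed into your homogenate, in case the homogenate itself slows the protein. The mixture should give one stronger band. If it gives a doublet, try a second antibody against a different epitope, because some antibodies also recognise beta-synuclein, which is abundant in brain and runs slightly higher. Knockout brain is the definitive control if you can borrow some.

Alpha-synuclein also washes off membranes easily, so use 0.2 µm PVDF and fix it in 0.4% paraformaldehyde in PBS for 30 minutes before blocking.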